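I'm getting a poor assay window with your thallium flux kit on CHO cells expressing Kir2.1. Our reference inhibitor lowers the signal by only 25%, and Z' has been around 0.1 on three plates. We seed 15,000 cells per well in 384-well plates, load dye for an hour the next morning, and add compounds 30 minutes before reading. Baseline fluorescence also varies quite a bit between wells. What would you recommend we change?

I would fix the variable baseline first, as it usually means uneven cell coverage or dye loading. Inspect wells before and after dye removal. If cells are lifting, use poly-D-lysine plates and gentler aspiration. If coverage is already patchy or overgrown, compare 5,000, 10,000 and 15,000 cells per well, resting plates for 30 minutes at room temperature after seeding. If it looks even, use fresh dye with 2.5 mM probenecid, since CHO cells export dye.

The small window may reflect too much thallium or a late readout, which lets inhibited wells catch up. Try a quarter, half and all of your current thallium concentration in the kit's chloride-free stimulus buffer. Normalize each well to its baseline and fit the slope over the first 10 to 20 seconds.

On the same plate, titrate fresh reference inhibitor and include parental CHO cells. If parental cells give nearly the same signal, try 100 µM ouabain to reduce pump-mediated uptake, and check Kir2.1 expression or thaw an earlier passage. If they sit well below your inhibited wells, the block is incomplete. ML133, for example, weakens at acidic pH, so use about 30 µM at pH 7.4 or slightly above.

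Aim for a Z' of at least 0.5 before screening again.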